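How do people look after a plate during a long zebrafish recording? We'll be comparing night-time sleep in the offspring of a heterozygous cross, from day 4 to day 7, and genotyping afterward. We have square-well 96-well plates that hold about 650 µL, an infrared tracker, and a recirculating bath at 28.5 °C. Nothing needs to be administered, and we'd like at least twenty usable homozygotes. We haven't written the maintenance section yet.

Best answer: Start from the fact that you're keeping very little liquid warm for a long time. Left exposed, it evaporates and its dissolved contents build up. Occasional top-ups seem to fix that, but each simply ends a slow climb with a quick fall.

In embryo medium, this means that the larvae face changing salinity every day, on top of being disturbed. That probably contributes to the less robust behavior reported in refilled plates, though the link hasn't been tested. If your wild types go quiet late in the run, a sleepy mutant could become harder to distinguish from them.

The best maintenance is to seal the plate and leave it alone. It looks like a way to suffocate fish, yet it causes no evident harm over these ages in wells like yours. Load one larva per well on the evening of day 4, with medium to the rim. Dry the rims, lay optical qPCR film across from one edge, and press around each well. Check detected movements against video with the film on, in light and dark. Don't feed, refill or change the medium.

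Bubbles will be trapped in some wells and can spoil tracking. Record them, inspect again for bubbles and leaks at the end, and exclude those wells before you look at genotypes. One plate gives only about 24 homozygotes before losses, so estimate your bubble rate on a pilot and plan on a second plate.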